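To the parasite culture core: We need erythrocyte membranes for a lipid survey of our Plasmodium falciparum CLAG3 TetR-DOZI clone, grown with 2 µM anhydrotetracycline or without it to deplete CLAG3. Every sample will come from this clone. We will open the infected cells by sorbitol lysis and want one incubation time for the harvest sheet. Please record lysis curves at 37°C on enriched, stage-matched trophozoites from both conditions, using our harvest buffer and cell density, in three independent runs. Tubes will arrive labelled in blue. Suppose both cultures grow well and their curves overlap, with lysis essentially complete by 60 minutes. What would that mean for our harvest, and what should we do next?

Sorbitol lysis works on ordinary trophozoites because the parasite's surface anion channel lets sorbitol into the red cell, water follows, and the membrane bursts. CLAG3 contributes to that channel, so I can't simply borrow a wild-type incubation time. If depleted cells lysed slowly, a fixed harvest would collect only their most permeable members, and that selection could pass for a lipid difference.

But the proposed curves measure exactly that property, in both conditions. Is there any gap between the test and the harvest? Permeability rises as parasites mature, and these are stage-matched trophozoites. Uninfected cells resist sorbitol, but enrichment keeps them from dominating the signal. Temperature, buffer and cell density affect the rate, and we are using the harvest conditions. Three independent runs guard against a lucky preparation. Another genetic background might behave differently, but every sample comes from this clone. With lysis essentially complete, there is also no substantial resistant population left to bias recovery.

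Would overlap itself be suspicious? Residual CLAG3 or other CLAG family members could sustain sorbitol entry, and good growth is compatible with either. I therefore couldn't use these curves to judge the extent of depletion, or to claim that the channel doesn't need CLAG3. Choosing an incubation time requires neither claim, only that cells grown these two ways open alike. Overlap also means both sets of membranes spend about the same time in lysate, so I see no unequal opportunity for lipid breakdown arising from the timing.

I would take this result to mean that sorbitol opens both cultures equally well, and I'm confident that one time will serve. Put 60 minutes at 37°C on the harvest sheet for both conditions, with the tested buffer, density and stage, and proceed with the lipid harvest.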